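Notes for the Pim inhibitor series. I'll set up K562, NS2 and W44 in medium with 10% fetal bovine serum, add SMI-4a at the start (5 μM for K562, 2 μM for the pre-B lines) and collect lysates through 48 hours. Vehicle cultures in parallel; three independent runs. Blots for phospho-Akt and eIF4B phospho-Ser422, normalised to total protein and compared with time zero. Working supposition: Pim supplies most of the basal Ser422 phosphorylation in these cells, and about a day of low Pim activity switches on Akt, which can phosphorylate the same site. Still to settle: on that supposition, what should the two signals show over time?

If Pim supplies most basal Ser422 phosphorylation, inhibiting it lets phosphatases clear the site, probably within hours. Akt activation takes about a day, so there should be an interval when neither kinase supplies much phosphate.

A late recovery could also arise if SMI-4a wore off. That would require enough loss of active drug to release Pim within 48 hours, and nothing given suggests this. Drug loss alone would also not explain phospho-Akt climbing above baseline as Ser422 recovers. It is therefore a secondary explanation, relevant to proving the cause of the rebound without altering the prediction. Medium depletion and rising cell density could shift both signals relative to time zero, but the parallel vehicle cultures will reveal that.

On the stated supposition, phospho-Ser422 should fall early, remain low for much of the first day, and then recover partly or fully between about 24 and 48 hours. Phospho-Akt should stay near baseline initially and rise at around a day, with or just before the recovery. Timing and size may differ among the three lines, and lysates at roughly 2–12 hours are needed to catch the dip. A rebound that survives fresh SMI-4a but is abolished by an Akt inhibitor would confirm the compensation.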